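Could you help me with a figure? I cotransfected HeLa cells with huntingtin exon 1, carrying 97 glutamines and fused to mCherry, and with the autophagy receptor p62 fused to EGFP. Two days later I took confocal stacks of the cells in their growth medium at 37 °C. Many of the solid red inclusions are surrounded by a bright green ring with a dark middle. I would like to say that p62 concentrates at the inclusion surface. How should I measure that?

Your ring comes from a genetically encoded tag in living cells, so it reports where fluorescent p62 sits without any staining step. Rings around huntingtin inclusions are ambiguous when an antibody produces them, because a clone against another epitope may label the center that the first left dark. That is when a second stain must precede interpretation. Nothing in your experiment relies on antibody binding, so take the ordinary reading and quantify it.

1. Image cells expressing each fusion alone to check bleed-through, and check channel alignment with multicolor beads.
2. Acquire the colors sequentially by line, so that movement does not displace one from the other. Keep both below saturation.
3. Select inclusions in the red channel without looking at the green. Analyze those several times wider than your optical resolution, and state the cutoff.
4. Take the optical section through the widest part of each inclusion and subtract the background.
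5. Average each channel in concentric bands around the center. Define the edge as the radius where red intensity falls halfway from its interior level to its cytoplasmic level.
6. Divide the mean green intensity in a fixed-width band at that edge by the mean at the center, and separately by the mean in nearby cytoplasm. Ratios consistently above one in both comparisons support surface enrichment.
7. Repeat in at least three independent transfections, favoring cells with modest p62 expression. Summarize the ratios and the fraction of inclusions with rings for each transfection.

For the figure, show both channels and their overlay beside the radial plot. If the measurements bear out what you see, write that EGFP-tagged p62 is concentrated at the periphery of the inclusions.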